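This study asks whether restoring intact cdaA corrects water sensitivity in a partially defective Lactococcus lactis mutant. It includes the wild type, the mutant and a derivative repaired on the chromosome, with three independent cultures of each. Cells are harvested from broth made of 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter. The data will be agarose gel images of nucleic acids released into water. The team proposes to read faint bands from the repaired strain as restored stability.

Compare the lanes directly and interpret them as proposed. Faint bands can be deceptive when the last growth step uses glucose-M17, heart infusion or added NaCl, all of which can stabilize cells that still have the defect. Here the harvest broth is glucose-yeast extract without added salt, so that concern does not apply and the culture conditions will stand.

1. Match the input. Each sample will be 1.5 mL of culture at an OD600 close to 0.5, pelleted for 3 minutes at 12,000 × g.
2. Standardize the washes. The first will use 0.1 M K2HPO4 with 10 mM MgSO4, set to pH 6.5 with phosphoric acid, and the second a tenfold dilution of it. Each spin will last 1 minute, and the washes will be retained.
3. Apply the same shock. Pellets will be resuspended in 100 µL pure water and, within 1 minute, centrifuged at 17,000 × g for 3 minutes.
4. Image the strains together. Every gel will carry 20 µL of supernatant from all three, photographed at one unsaturated exposure.
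5. Score the bands. A reader unaware of strain identity will grade genomic DNA and rRNA as absent, faint or strong.
6. Check the reference strains. The mutant should release more than the wild type. If neither releases anything, the run is uninformative, and the washes will be examined for early lysis before another medium is considered.
7. Make the call. A repaired strain that consistently resembles the wild type will be reported as corrected. Intermediate bands will indicate partial correction, and bands like the mutant's will indicate no detectable correction.

The report will show all replicates and state any disagreement among them. Its conclusion will be qualitative and confined to these conditions, since the gels establish neither a fold change nor a change in turgor.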